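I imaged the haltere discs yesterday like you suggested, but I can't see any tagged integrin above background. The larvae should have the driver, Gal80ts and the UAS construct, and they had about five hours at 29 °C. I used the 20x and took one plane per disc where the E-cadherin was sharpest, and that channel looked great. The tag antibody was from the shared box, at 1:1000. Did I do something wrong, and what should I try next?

My best bet is that the imaging missed it. Five hours can be enough, since in wing discs a tagged membrane protein can appear after about two. Early on, though, expect scattered single cells, with the protein in ER puncta around the nucleus, which one plane at 20x could easily miss. Your good E-cadherin signal suggests the dissection and fixation were fine.

E-cadherin is sharpest at the apical junctions, above the nuclei, and integrin that has reached the surface collects mainly basally, which can be tens of microns away. If you still have the slides, look at those first with a 40x or 63x oil objective, taking stacks through the whole epithelium at 0.5 to 1 µm steps. Search the driver's whole domain for individual positive cells, and judge background from outside it. Calnexin staining on a later batch can confirm that any puncta are ER.

Timing may differ for your driver, integrin and the haltere, so if the slides are still blank, repeat five hours alongside 18 to 24 hours at 29 °C in prewarmed vials. The shared antibody is the next suspect, so use a trusted aliquot at both 1:200 and 1:1000, overnight at 4 °C, and check that the secondary matches its host. Include tissue known to express the same tag, plus larvae without the driver for background. Take the wing discs as well if your driver is active there, as they're easier to handle.

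If the positive control is blank, replace the antibody or secondary. If it works but your discs are still blank after 24 hours, check the cross for balancers, since some larvae may lack a component, and cross the driver with Gal80ts to UAS-GFP to confirm that it comes on in the haltere. If that lights up, test the integrin line with a strong driver without Gal80ts, and suspect the construct if you still see nothing.

Should you need a short pulse for the real experiment, try two, four and eight hours once the staining works, and take the shortest that gives clear, separate cells. Then return larvae to 18 °C and fix at intervals, since the integrin needs time to pair with its partner subunit and reach the surface.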